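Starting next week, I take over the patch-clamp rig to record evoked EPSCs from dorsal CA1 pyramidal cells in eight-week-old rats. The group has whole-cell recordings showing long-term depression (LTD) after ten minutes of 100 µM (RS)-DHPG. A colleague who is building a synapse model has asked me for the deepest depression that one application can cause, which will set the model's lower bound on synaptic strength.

DHPG-induced LTD in adult dorsal CA1 is half-maximal at somewhere around 120 µM. Our existing recordings therefore probably capture only half the depression the model needs. I should be working at about 1 mM and confirming saturation at 3 mM.

I will record one cell per slice, keeping slice level and cutting constant. Each gets vehicle or 10, 30, 100, 300, 1,000 or 3,000 µM, freshly made in saline with the pH checked. For cells with stable access resistance, LTD (%) will be 100 × (1 − EPSC after 40 minutes of washout / baseline EPSC).

The bound will come from fitting LTD = maximum × C^h / (EC50^h + C^h), where C is concentration and the Hill slope h floats.

My expectations come from limited field-recording evidence, so I must see for myself that 1 and 3 mM agree and that the maximum has a narrow confidence interval. Millimolar DHPG might also have other actions. I will track fibre volleys with a field electrode and test whether joint mGlu1 and mGlu5 antagonism prevents the depression.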